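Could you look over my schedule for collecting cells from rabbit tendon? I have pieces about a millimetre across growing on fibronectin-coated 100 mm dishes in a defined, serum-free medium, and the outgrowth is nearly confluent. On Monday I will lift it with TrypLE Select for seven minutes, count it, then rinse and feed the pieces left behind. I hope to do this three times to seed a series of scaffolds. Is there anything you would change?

Yes, give the dishes fresh fibronectin after every collection. Once the enzyme is rinsed out, cover the plastic and tissue with about 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C, then change to medium. Even brief TrypLE exposure probably strips the coating, and you have no serum to replace it. Cells may keep emerging yet fail to grip, so later harvests can collapse. The evidence is thin and comes from heart tissue, so leave a few matched tendon dishes without recoating and compare their second harvests with the rest.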